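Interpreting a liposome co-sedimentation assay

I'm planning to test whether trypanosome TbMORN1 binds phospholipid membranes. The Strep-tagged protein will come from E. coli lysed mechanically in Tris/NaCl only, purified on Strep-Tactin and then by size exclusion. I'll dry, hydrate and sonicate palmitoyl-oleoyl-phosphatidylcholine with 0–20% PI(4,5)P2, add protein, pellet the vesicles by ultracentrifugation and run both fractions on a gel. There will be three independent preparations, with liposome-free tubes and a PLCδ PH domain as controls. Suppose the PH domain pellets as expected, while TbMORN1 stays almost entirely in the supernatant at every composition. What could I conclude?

You could conclude that TbMORN1, as purified, shows no detectable binding to phosphatidylcholine vesicles containing up to 20% PI(4,5)P2 under your assay conditions.

The PH domain shows that the vesicles pellet and display accessible PI(4,5)P2, while the liposome-free tubes establish background sedimentation. Finding TbMORN1 in the supernatant shows that it was present and soluble. Since 20% far exceeds the usual cellular proportion of this lipid, too little ligand is an unlikely explanation.

Detergent-free purification can carry over some E. coli lipid, which might occupy a binding site. To hide binding completely, though, it would have to block nearly every molecule, survive two columns and resist exchange with a large excess of vesicle lipid. That would require something like a tight, buried pocket, and is unlikely for the exposed headgroup sites that usually recruit proteins to PI(4,5)P2 membranes.

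Your result would therefore argue against TbMORN1 being a stand-alone PI(4,5)P2 membrane-binding protein. It would not address other lipid compositions, very weak interactions or recruitment through a partner in the parasite.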